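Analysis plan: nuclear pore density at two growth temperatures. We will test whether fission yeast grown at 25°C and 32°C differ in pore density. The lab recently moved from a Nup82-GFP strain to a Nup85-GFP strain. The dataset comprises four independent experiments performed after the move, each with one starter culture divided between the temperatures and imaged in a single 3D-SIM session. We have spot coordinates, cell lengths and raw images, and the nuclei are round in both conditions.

Most people would first compare densities between temperatures within each experiment, and that is the right analysis here.

A change of tagged nucleoporin matters when a comparison spans it. Markers can give reproducibly different counts even when they match in brightness and subcomplex, so using old Nup82-GFP counts as the reference could create a false temperature effect. All four experiments, however, followed the move. Every nucleus carries Nup85-GFP, and every session has its own reference culture. No calibration between markers is needed for this question.

We will therefore proceed as usual. With detection settings held constant, we will select cells at the same cycle stage and calculate density as spot count divided by convex hull area. Each density will be divided by the 25°C mean from its own experiment. We will report the four mean ratios for 32°C, with their average and spread, treating the experiment as the replicate.

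Any difference will receive the routine check against background-subtracted fluorescence per area in the raw images before we interpret it as altered pore density.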